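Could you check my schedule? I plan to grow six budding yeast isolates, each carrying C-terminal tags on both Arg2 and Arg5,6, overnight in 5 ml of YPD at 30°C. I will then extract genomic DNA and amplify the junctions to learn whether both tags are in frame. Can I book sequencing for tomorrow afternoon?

You have two additions to one enzyme assembly, and an addition tolerated in one setting can interfere in another. Histidine-tagged ubiquitin, for instance, can be attached well to one substrate and poorly to the next.

Your tags, harmless separately, can together cause arginine auxotrophy, depending on genotype, although cleavage should leave Arg2's binding partner untagged. To mislead you, however, that defect would have to affect your harvest or your readout. YPD supplies arginine, and a junction's sequence is the same whether or not the enzymes work.

Book the slot. Grow the six cultures tonight, extract and amplify in the morning, and submit both junctions from each isolate as planned.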